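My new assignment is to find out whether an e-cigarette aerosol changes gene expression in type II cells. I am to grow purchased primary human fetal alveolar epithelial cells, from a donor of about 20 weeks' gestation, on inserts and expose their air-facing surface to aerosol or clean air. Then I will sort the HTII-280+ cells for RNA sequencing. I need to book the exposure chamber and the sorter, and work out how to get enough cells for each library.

The cells that reach my collection tube will mostly have appeared after the monolayer closed. These cultures become confluent around day 3, and HTII-280+ cells accumulate from then on, in greater numbers under medium than in air. Submerged, they make up about a tenth of the culture at days 7–14. Whether they arise by division or by immature cells turning on the marker is unsettled, but my bookings would be the same in either case.

Because aerosol delivery needs an exposed surface, I am tempted to drain the inserts as soon as they look complete. That would probably cut my sort yield, and thin libraries could hide a real response. So I will work in this order.

1. I will seed 50,000–60,000 cells/cm² on inserts coated with growth factor-reduced Matrigel. Since type II cells remain a minority, I will allow several inserts per library, plus spares for staining.

2. From seeding to harvest, I will use alveolar epithelial cell medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. Unsupplemented submerged cells go spindly within about five days.

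3. I will keep medium above and below the membrane until day 14. This is the step my yield depends on. The useful window is 7–14 days, and waiting beyond it loses cells as the population passes its peak.

4. I will then take off the apical medium and feed from below for 7–14 days. Following a day-14 lift, the type II cells remain, junctions look more developed and cellular phosphatidylcholine increases, although the culture's age may account for some of that improvement.

5. I will stain the spares for HTII-280 and nuclei to decide how many inserts to pool, then expose and sort aerosol and control cultures on identical timetables.

I am booking the chamber for day 21 and the sorter for day 22.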